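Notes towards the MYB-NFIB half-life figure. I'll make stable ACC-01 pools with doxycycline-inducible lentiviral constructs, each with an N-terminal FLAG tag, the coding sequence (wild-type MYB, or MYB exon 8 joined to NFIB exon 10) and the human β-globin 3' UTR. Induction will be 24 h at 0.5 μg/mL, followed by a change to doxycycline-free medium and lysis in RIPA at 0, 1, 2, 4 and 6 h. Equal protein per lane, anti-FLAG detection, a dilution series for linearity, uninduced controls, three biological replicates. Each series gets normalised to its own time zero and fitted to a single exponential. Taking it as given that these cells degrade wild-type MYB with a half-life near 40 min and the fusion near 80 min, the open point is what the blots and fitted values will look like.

Following the FLAG signal from its source, the important question is when new protein stops appearing. Removing doxycycline only turns down transcription, and does so with a lag as the drug leaves the cells. The mRNA accumulated over 24 hours keeps being translated. You have also replaced the native MYB 3' UTR, which helps make that message short-lived, with the β-globin UTR, which generally supports half-lives of many hours. For your fit to report protein turnover, synthesis would have to stop well within 40 minutes, which is very unlikely.

Both proteins will therefore track their slowly declining messages. As a rough illustration, take an 8 hour mRNA half-life and immediate transcriptional shutoff. Wild-type MYB would retain about 91% at 2 hours and 65% at 6 hours, and the fusion about 94% and 71%. With synthesis actually stopped, the 2 hour values would be about 13% and 35%. Residual doxycycline would flatten the curves further.

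At lysis, some chromatin-bound protein could remain in the RIPA pellet. That would need to change over the chase to distort normalised curves, so it is a much smaller concern.

Expect strong bands that fade only modestly, with an initial shoulder and similar slopes for both constructs. Fitted half-lives will be many hours, roughly 10 and 12 in this illustration, and poorly constrained, so the true twofold difference will largely disappear. The fusion may be brighter at time zero, but normalisation removes that, and your controls won't expose continued synthesis. Instead, induce as planned, add cycloheximide at about 50–100 µg/mL at time zero, and sample at 0, 20, 40, 60, 90, 120 and 240 minutes, or use a labelled pulse-chase. Either should give values near 40 and 80 minutes.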